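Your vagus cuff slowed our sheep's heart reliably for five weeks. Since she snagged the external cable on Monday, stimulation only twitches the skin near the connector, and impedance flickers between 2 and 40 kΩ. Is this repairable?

Probably, yes. The snag has most likely broken a conductor and torn its insulation near the connector. Intermittent contact explains the flickering impedance, and escaping current explains the twitch. The cuff itself may well be fine.

Stop stimulating, since exposed wire can corrode and injure tissue, and have your vet check the exit site. Swap the external cable first, although the twitch suggests damage under the skin. Then measure each contact against a skin electrode with a small test signal while gently moving the connector. The one that jumps is your broken lead. Radiograph in two planes to locate the break and check cuff position, remembering that fine fractures can be invisible.

If the damage is at or near the connector, the surgeon can cut back to sound lead, crimp or weld on a new connector, and seal the joint in implant-grade silicone without disturbing the nerve. Confirm stable impedance and heart slowing before closing, starting at low current.

If one conductor is intact and insulated, disconnecting the other and using a distant return may work, with thresholds reset. A break near the cuff, displacement or an infected tract usually means replacement, often on a fresh nerve segment.

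Whichever you do, add a buried slack loop and a breakaway external connection so the next snag just unplugs her.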